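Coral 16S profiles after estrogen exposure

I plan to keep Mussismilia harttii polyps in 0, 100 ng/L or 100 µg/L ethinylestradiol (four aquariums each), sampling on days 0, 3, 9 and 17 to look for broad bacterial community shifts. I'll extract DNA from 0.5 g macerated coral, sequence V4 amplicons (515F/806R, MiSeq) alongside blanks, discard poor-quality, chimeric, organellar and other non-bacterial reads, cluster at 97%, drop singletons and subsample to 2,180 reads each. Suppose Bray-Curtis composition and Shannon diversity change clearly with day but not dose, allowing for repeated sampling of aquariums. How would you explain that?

A change with day that appears in the controls as well as the dosed aquariums points to something all the polyps share. Recovery from collection and adjustment to tank water, light and food can all reshape a coral's bacteria over days to weeks.

Could 2,180 reads be too few to reveal a dose effect? These are all bacterial reads, since subsampling follows removal of the organellar ones. A taxon making up 1% of the community would contribute about 22 reads, and even one at 0.1% would appear in roughly nine samples out of ten. What goes missing is the rare tail, which carries little weight in Bray-Curtis or Shannon, and equal depth makes the small downward bias in Shannon similar across groups. An effect would have to be subtle or confined to rare taxa to be hidden this way, whereas you are looking for broad shifts. The clear day effect shows that this depth can register those.

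With four aquariums per dose, the result supports the absence of a large effect, even at the very high concentration of 100 µg/L. The best explanation is that the bacterial community changed with time in captivity, most likely through acclimation to the aquariums, while ethinylestradiol caused no detectable broad change in composition or diversity over 17 days.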